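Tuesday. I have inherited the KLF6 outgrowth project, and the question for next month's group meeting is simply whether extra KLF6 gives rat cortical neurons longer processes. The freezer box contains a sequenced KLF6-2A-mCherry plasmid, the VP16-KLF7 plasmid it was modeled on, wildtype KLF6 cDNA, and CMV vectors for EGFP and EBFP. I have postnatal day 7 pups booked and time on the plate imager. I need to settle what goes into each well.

The finished plasmid would save me a week, but I couldn't believe a flat result from it. With 2A-mCherry behind it, KLF6 may keep only around a third of its effect, even though its relative VP16-KLF7 copes with that layout. Correct sequencing says nothing about this.

So my first job is to clone the plain cDNA into the CMV backbone, stop codon intact. To find transfected cells, I'll add a second plasmid: EGFP will make up 20% of the DNA, and KLF6 or EBFP the remaining 80%, with identical totals. A few green cells will lack KLF6, but that should cost me under a tenth of the effect. I'll verify the overlap by antibody.

I'll fix after three days, trace βIII-tubulin in 200 or more green neurons per group, and analyze culture means from at least three litters.

The size of the 2A loss isn't firmly established, so the inherited plasmid gets spare wells. From mean lengths I'll calculate (linked − control)/(untagged − control), and keep using it only if that comes out close to one.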